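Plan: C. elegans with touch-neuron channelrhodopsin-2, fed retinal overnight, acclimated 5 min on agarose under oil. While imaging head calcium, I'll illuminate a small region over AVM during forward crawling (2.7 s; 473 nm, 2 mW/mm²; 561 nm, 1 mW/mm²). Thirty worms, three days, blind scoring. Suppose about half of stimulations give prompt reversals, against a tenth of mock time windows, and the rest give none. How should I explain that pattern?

Reversals in half of stimulations, against a tenth of mock windows, imply that light triggers roughly 45% of the trials that would otherwise have continued forward.

Mock windows do not exclude a response to light itself. However, a patch of roughly 0.005 mm² at a combined 3 mW/mm² receives about 15 µW. Even complete absorption would warm it by only about 0.05 °C, and a nearly transparent worm absorbs a small fraction of that, so heating is negligible. Innate blue-light avoidance is more credible, but it generally takes seconds and is strongest with shorter wavelengths or intense head illumination. A brief, small body patch at this intensity is unlikely to add forty percentage points of prompt reversals. Channelrhodopsin, by comparison, opens within milliseconds and is substantially activated at around 1 mW/mm². Worms raised without retinal would confirm the distinction.

The failures need no exotic cause. Channelrhodopsin current falls to a plateau within tens of milliseconds, and touch responses adapt, so 2.7 seconds of light does not guarantee a response. Head imaging light may also reach the anterior touch processes and reduce sensitivity. That could lower the response rate, but steady illumination would not explain reversals timed to the pulse.

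The likeliest explanation is that channelrhodopsin activation of AVM, possibly with neighbouring ALM, raises the probability of an essentially all-or-none reversal. Whether a trial crosses threshold depends on expression, targeting, habituation and the circuit's current state. About half responding is reasonable for such a restricted stimulus, although behaviour alone cannot apportion the failures among those causes.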